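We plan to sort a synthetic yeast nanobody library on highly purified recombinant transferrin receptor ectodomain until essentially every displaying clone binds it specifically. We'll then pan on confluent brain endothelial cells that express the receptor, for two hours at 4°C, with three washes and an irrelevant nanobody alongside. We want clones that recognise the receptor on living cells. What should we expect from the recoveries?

Many people would worry about the receptor being internalised, but endocytosis is effectively halted at 4°C.

More interesting is that you'll judge binding from a whole-well harvest, where anything attached next to the cells is credited to them. Monolayers deposit extracellular matrix, and with libraries raised and sorted on microvessel membranes, matrix binders can dominate while appearing to be cell binders.

That takes a pool rich in matrix binders, however, and they get there because the antigen preparation contains matrix. Yours is a single purified protein, and the clones entering the wells will already be specific for it. Nothing upstream will have enriched the troublesome population.

Expect recovery above the irrelevant clone if the pool recognises epitopes accessible on living cells. Clones whose epitopes are hidden there should wash away. Pan directly on the monolayers as planned, regrow what stays bound, and read enrichment over your control as cell binding.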